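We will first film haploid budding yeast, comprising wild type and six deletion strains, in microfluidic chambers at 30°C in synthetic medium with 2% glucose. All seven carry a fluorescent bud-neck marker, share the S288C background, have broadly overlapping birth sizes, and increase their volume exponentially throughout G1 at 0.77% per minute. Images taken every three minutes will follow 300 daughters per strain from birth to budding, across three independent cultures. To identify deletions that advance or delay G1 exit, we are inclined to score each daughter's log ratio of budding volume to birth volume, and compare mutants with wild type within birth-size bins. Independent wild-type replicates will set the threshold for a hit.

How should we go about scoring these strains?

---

With exponential growth, the natural log of budding volume over birth volume equals the growth rate multiplied by the time spent in G1. A slowly growing mutant could therefore score low without budding any earlier. Here, though, all seven strains grow at 0.77% per minute, so the score is G1 duration multiplied by a shared constant. A ten-minute delay adds 0.077 in every strain, and growth rate cannot masquerade as timing.

Birth size could still mislead, because small daughters normally wait longer before Start. A deletion that merely produced smaller daughters would look delayed in a pooled average. Comparing within birth-size bins addresses that, and the broad overlap means there will be wild-type cells to compare against without extrapolating.

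I next wonder about measurement error, since birth volume appears in both the bin assignment and the denominator. Underestimating it puts a cell in a smaller bin and inflates its score, steepening the apparent size dependence. With the same marker, imaging and similar sizes, however, that effect should be largely shared and cancel between strains. The three-minute interval corresponds to about 2.3% growth per frame, and rounding events to a frame affects all strains alike. Averaged over 300 daughters, it contributes well under a minute of uncertainty.

That leaves variation between cultures and chambers. Daughters from one culture share conditions, so treating all 300 as independent could make a trivial shift look convincing. But there are three independent cultures per strain, and the hit threshold comes from independent wild-type replicates, which capture how far scores move without any deletion. Six comparisons make a small enough screen for that to be a reasonable yardstick.

I would go ahead as planned, scoring each daughter's log volume ratio and comparing it with wild type within birth-size bins. I am confident that, under these conditions, a reproducibly lower score beyond the threshold indicates earlier G1 exit, as marked by budding, and a higher one indicates a delay.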